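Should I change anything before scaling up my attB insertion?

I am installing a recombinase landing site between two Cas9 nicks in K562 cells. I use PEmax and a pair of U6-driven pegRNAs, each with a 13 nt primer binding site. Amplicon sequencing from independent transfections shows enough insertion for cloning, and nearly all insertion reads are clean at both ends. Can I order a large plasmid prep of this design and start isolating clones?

Your reverse transcriptase is the M-MLV enzyme in PEmax, and it is copying U6 transcripts that have no poly(A) tail. A 13 nt primer binding site is an ordinary choice for that system, so go ahead.

Short sites become a particular concern when LINE-1 ORF2p copies a polyadenylated RNA between nicks. That enzyme prefers poly(A) and accepts imperfectly paired primers, so it appears to start some first strands on the tail. About half the reads at that junction can be faulty while the opposite end looks excellent, and sites near 30 nt are the better starting point. You have neither that enzyme nor that template. Stretching your sites to 30 nt would address a cause you lack and might lower editing.

Finish with the usual prime editing checks. Align reads to the intended and unedited alleles, and report exact edits and indels as fractions of all quality-passing reads. Look for scaffold-derived bases and partial insertions. Then isolate clones and sequence across the whole landing site in each one you keep.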